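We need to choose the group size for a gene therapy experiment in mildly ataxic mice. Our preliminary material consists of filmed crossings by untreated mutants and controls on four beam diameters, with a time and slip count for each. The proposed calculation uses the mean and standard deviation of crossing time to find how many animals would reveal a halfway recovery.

Begin with what recovery would change. Suppose mutants crawl on an extra fraction q of completed trials, and crawling takes d seconds longer than walking. If speeds within each style match across genotypes, the time gap is qd, and halfway recovery shifts it by qd/2.

For 80% power at a two-sided 0.05, group size is roughly 16s²/(qd/2)², where s is the standard deviation between mice. As d approaches zero, this grows without limit, however much walking the therapy restores.

The endpoint must therefore capture style directly. Label every preliminary trial blindly as walk (belly clear, paws on top), crawl (dragging or clasping) or fail (fall, jump or rescue). Compare walks per attempt, times and slips at all four diameters, since separation may occur only midway or at the narrowest.

If walking separates the groups, take the proportion of mice walking most attempts, set the treated target halfway between mutants and controls, and calculate power for Fisher's exact test at 0.05 divided by the number of diameters tested.

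Labs' findings are mixed and d may be large in your line, so estimate it within each beam first.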